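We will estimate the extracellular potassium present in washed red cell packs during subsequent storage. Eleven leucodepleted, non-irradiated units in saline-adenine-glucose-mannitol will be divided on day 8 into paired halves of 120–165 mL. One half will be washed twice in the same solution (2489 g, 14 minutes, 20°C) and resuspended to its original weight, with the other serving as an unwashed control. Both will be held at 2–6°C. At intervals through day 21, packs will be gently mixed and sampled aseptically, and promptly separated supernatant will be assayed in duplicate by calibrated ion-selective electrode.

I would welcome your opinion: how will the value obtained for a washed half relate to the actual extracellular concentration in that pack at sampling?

Your washed supernatant differs from plasma, and from the unwashed control, in having almost no protein, so I would not assume that calibration errors cancel exactly. However, its saline base gives it a similar ionic strength, and a direct electrode should be accurate to within a few percent. An indirect, plasma-calibrated electrode could read roughly 5–7% high. That is small beside the severalfold changes expected during storage, and potassium standards made in your additive would reveal it.

Washing could also make the cells more fragile, but potassium released inside the pack is truly extracellular and belongs in your result. Only lysis during sampling or separation would bias it. As a rough estimate, rupturing 0.1% of the cells at that stage would add 0.1–0.2 mmol/L, which matters only for the very low values just after washing. Gentle mixing and prompt separation keep this small.

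I would expect the measured value to closely match the actual extracellular concentration in the washed pack at sampling, with no important systematic distortion. Just confirm that the earliest and latest samples fall within your electrode's range, diluting the high ones if needed.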